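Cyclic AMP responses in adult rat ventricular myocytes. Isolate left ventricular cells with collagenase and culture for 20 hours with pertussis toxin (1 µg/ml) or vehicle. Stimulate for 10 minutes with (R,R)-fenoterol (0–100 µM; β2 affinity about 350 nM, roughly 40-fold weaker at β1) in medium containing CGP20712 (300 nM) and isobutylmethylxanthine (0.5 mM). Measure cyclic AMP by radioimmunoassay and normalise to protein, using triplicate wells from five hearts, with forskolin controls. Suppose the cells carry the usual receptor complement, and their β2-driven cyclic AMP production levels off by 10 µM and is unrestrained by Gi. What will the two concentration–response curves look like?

Without Gi restraint, pertussis toxin has nothing to release. The shape then depends on whether β1 blockade holds. Fenoterol's β1 affinity is about 14 µM, and competitive CGP20712, with an affinity of roughly 1–3 nM, weakens this 100- to 300-fold. Estimated β1 occupancy is below 1% at 10 µM but roughly 2–7% at 100 µM. That matters because β1 receptors outnumber β2 severalfold and drive cyclic AMP strongly, while isobutylmethylxanthine lets it accumulate.

The two curves should therefore overlap, rising to a β2 shoulder near 10 µM and then probably climbing again at 30–100 µM. That last rise, of uncertain size, is β1 breakthrough and should be excluded from the β2 maximum.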